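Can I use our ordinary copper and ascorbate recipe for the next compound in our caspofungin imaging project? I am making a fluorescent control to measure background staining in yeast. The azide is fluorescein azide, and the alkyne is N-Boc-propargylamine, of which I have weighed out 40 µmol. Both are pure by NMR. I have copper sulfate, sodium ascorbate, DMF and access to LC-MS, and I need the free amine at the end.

Yes, use the ordinary recipe. The concern in caspofungin labeling arises when the peptide itself is in the flask. A metal-binding peptide can fail to couple even with its amines Boc-protected, probably because its many hydroxyl and amide groups together hold on to the catalyst. That calls for a ligand such as 2,2′-bipyridine from the start.

Your alkyne is N-Boc-propargylamine, a small molecule with a single carbamate. It has no such array of binding groups, so there is no reason to expect that problem. These are reasonable routine conditions.

1. Dissolve your 40 µmol of alkyne and 40 µmol of azide in 0.8 mL of DMF. Flush with argon and wrap the vial in foil.
2. Add 4 µmol of copper sulfate in 0.1 mL of water, followed by 16 µmol of freshly dissolved sodium ascorbate in another 0.1 mL.
3. Stir at room temperature and inject a diluted sample after two hours. Follow the dye azide, since your alkyne absorbs UV poorly. The product should retain fluorescein absorbance and weigh about 155 Da more than the azide.
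4. If the reaction is progressing but unfinished, continue stirring or warm it gently. If it has stopped, suspect air or spent ascorbate, so degas and add fresh reductant.
5. With product confirmed, run a C18 column from 10 to 90% aqueous acetonitrile containing 0.1% TFA.
6. Treat the isolated material with concentrated HCl and isopropanol, 1:3, for two hours at room temperature. Confirm the loss of 100 Da and repurify, since leftover dye would distort your background measurement.

Revisit the ligand question when you label the drug itself. Even there, the evidence is sparse and labs have had differing outcomes, so check with small parallel reactions. For today's compound, the two-hour LC-MS sample is all the checking the coupling should need.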